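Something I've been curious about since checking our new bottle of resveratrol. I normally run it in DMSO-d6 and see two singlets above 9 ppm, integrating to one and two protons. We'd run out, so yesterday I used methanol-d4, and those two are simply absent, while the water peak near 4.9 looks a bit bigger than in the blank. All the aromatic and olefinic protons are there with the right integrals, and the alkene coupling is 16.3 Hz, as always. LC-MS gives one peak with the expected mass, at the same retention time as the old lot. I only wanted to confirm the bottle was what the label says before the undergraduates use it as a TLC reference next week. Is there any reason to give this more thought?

No, the bottle is fine to use. Those two singlets are the three phenolic OH protons, which exchange with deuterium in methanol-d4 and end up in the water peak, explaining its growth. The 16.3 Hz coupling confirms the trans alkene, and the integrals, mass and retention time settle the identity.

For the class, make the spotting solution fresh in an amber or foil-wrapped vial, since light converts some to the cis isomer and can give the students a second spot.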